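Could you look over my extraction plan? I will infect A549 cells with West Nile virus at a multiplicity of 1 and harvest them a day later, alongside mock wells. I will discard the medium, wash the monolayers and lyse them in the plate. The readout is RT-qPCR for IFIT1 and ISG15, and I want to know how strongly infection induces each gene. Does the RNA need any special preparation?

Ordinary extraction will do. Extra cleanup matters when vesicles are precipitated from West Nile-infected A549 medium, because viral RNA in the pellet can pass for cargo. That job calls for RNase A during heating at 56°C, since heat alone leaves traces. You are discarding the medium and measuring cellular transcripts with specific primers, so nothing is being attributed to vesicles. Lyse the cells using your facility's validated inactivation procedure, purify total RNA, treat it with DNase, and compare infected with mock wells using reference genes that stay stable during infection.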